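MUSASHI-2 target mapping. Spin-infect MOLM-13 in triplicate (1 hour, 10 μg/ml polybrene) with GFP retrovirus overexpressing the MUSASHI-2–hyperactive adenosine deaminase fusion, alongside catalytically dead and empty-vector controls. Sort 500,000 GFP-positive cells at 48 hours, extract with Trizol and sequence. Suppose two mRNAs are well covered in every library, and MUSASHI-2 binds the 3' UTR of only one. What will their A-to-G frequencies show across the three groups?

The bound mRNA should show reproducibly raised A-to-G frequencies at one or several adenosines in its 3' UTR, only in the active-fusion group. Those positions should be near zero with the dead fusion and empty vector. The unbound mRNA should stay at or near background in all three groups.

MUSASHI-2 holds the deaminase close to its binding site, where it converts accessible adenosines to inosine. Inosine is read as guanosine after reverse transcription. Editing will be partial, as a rough guide from several percent to tens of percent of reads per site, depending on occupancy, local structure and transcript lifetime. The dead fusion binds the same RNA but cannot edit it, and the empty vector adds no enzyme. The unbound mRNA meets the active enzyme only by chance, so any added edits should be sparse and weak. Endogenous editing or a genomic variant would appear at similar frequencies in every group.

Overexpressing MUSASHI-2 for 48 hours could shift some mRNA levels. To change this comparison, however, it would have to deplete one of the transcripts until editing could no longer be measured, and both are well covered in every library. Editing frequency is G reads divided by A plus G reads at the same position, so a twofold change in abundance mainly alters the precision of that fraction and does not itself create G reads. The dead fusion also supplies the same extra MUSASHI-2 binding activity. Expression changes therefore do not alter the expected pattern.

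Score the mRNA with 3' UTR editing above both controls across the triplicates as the MUSASHI-2 target.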